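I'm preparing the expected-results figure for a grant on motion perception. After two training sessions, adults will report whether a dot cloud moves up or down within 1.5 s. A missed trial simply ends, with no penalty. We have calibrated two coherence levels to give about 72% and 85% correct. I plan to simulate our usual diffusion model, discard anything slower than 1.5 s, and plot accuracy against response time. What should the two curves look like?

Draw both peaking early and then sliding gradually to about 50% at 1.5 s. The easier curve starts higher and falls further, so the two converge. Predict very few misses, around 1% or less.

Trained observers learn how long they have. Even when missing costs nothing, they appear to require less evidence as time passes, until the final responses rest on almost none. Discarding slow trials from a fixed-bound simulation leaves out this adjustment. With drift variability, its curves flatten above chance and can end roughly 20 percentage points too high. For your simulation, keep drift variability and add the same rising urgency signal to both accumulators, which amounts to collapsing the bounds.

Say in the grant that results across labs are mixed, and test the prediction in a pilot. Count misses, fit single-trial accuracy with a two-segment logistic curve, and evaluate it at 1.5 s with a group confidence interval. The slowest bin would overstate that endpoint. Look for a steep fall, a near-chance endpoint and rare misses together, since drift variability alone can produce a decline.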